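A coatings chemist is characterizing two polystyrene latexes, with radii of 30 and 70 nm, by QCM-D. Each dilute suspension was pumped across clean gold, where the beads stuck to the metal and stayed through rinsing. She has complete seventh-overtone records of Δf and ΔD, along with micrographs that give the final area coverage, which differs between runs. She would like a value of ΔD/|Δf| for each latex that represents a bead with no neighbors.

Select the early part of each record, below about 5% coverage, and extrapolate its acoustic ratio linearly to zero. That would fail for beads suspended on tethers, whose persistent hydrodynamic interactions keep the ratio climbing roughly as |Δf|^−0.15 as coverage falls. Her beads are in contact with the metal, so the conventional intercept is appropriate.

To see why, let n be the number of beads per unit area. Widely spaced adsorbed beads each shift the frequency equally, so |Δf| ≈ un. Each also dissipates a fixed amount, with a first correction proportional to the number of neighboring pairs, so ΔD ≈ vn − wn². Substituting n = |Δf|/u gives

ΔD/|Δf| ≈ v/u − (w/u²)|Δf|.

This is a straight line whose intercept, v/u, contains only single-bead quantities.

She should take the baseline just before adsorption, discard the noisy first points, and regress the ratio on |Δf|, using the micrographs as a rough guide to coverage. Crowded stages must be excluded because frequency becomes nonlinear beyond about 5% and dissipation usually peaks near 20%. The two intercepts are the values she wants.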